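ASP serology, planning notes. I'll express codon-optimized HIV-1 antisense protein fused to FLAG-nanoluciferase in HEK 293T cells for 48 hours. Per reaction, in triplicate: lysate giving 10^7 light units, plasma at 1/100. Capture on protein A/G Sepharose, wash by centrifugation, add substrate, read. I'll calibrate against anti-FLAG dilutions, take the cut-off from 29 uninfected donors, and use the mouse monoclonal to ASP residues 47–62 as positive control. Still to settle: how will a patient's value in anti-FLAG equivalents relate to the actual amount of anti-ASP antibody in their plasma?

Let's follow the light: we count tagged ASP retained on beads, so more antibody gives more signal until antigen becomes limiting.

Could nanoluciferase stick to the beads or bind the positive control? Bead binding, including any pelleted aggregates of hydrophobic ASP, would also appear with uninfected plasma and enter our cut-off. It would have to rival patient signals to obscure them, which is unlikely for the small, soluble tag itself. A monoclonal against ASP residues 47–62 is also unlikely to recognize nanoluciferase, and it doesn't set our scale. Tag-only lysate would check both cheaply.

Then we ask whether equal light means equal antibody. Anti-FLAG binds one exposed epitope, whereas patients have mixtures with different affinities and protein A/G capture, and some epitopes may be hidden in lysate. Those differences could readily change the conversion severalfold.

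So we should get a relative measure that generally rises with the patient's anti-ASP antibody. A value means that the plasma captures as much fusion protein as that amount of anti-FLAG. We can use it to compare runs, follow patients and rank them roughly, diluting samples near the plateau, but we should report equivalents without converting them to an absolute anti-ASP concentration.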